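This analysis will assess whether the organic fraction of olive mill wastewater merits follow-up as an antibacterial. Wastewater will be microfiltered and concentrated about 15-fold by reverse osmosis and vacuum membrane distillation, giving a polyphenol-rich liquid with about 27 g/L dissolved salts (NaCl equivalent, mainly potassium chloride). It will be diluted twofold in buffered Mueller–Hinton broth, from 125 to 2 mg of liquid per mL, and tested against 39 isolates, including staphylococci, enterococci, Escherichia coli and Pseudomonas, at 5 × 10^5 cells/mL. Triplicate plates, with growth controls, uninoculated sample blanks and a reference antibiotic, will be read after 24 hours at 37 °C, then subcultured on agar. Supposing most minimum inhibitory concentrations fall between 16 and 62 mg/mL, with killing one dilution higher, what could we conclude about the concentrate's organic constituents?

My first question is whether the salt could be doing the work, since it is concentrated along with the organics. Taking the liquid's density as about 1 g/mL, 125 mg/mL is an eightfold dilution, which adds roughly 3.4 g/L of salt. At the inhibitory concentrations of 16 to 62 mg/mL, the addition is only about 0.4 to 1.7 g/L. Physiological saline contains 9 g/L, E. coli and Pseudomonas generally need tens of grams per litre to stop growing, and staphylococci and enterococci tolerate 65 g/L. Potassium chloride is not especially toxic to them, so salt falls short by more than tenfold and is even less able to explain killing.

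I also wonder about acidity, because this wastewater is usually around pH 5. Dilution by 16-fold or more into buffered broth should leave little shift at the inhibitory concentrations, and any effect of organic acids would itself belong to the organic fraction. Dark colour or precipitated protein could obscure growth, but the sample blanks address that, and subculture confirms killing independently of turbidity.

I would conclude that the organic constituents have real antibacterial activity, and that killing at twice the inhibitory concentration makes it bactericidal under these conditions. The fraction merits follow-up. Polyphenols are the likeliest agents, although fractionation is needed to establish which compounds are responsible. Since the figures refer to whole liquid, much of it water, I would also express them per dry organic mass or total phenols before comparing potency.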